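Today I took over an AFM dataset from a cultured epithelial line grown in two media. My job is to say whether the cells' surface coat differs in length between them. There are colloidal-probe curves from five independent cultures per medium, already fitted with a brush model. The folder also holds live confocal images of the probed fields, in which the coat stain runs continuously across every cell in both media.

Can I average these lengths directly? That goes wrong on patchy surfaces such as excised arteries, where some indentations land on bare cells. The model can read their stiffening with depth as a short brush on a stiff cell, so a pooled length confuses coverage with thickness. Those curves have to be classified first.

Here the images show an unbroken coat across the very fields that were probed, in both conditions. There is no bare population to separate, and each sound fit describes a real layer. Forcing two clusters would only divide ordinary variation and tempt me to discard valid short lengths.

I will use the usual analysis. I will inspect baselines and residuals, and confirm that each brush fit used separations between 0.2 and 0.9 of its fitted length. Then I will average log length within each cell and across cells within each culture. I will compare the media with cultures as the replicates and report the ratio of geometric mean lengths with its confidence interval.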